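An ingredient included just to keep conditions steady can, when plentiful, shape the outcome itself.

Consider neurons whose surrounding chloride is replaced with gluconate. Their recycled vesicles stop acidifying early, so chloride seems essential for finishing the job. With less HEPES buffer, however, they finish, albeit slowly. Probably the trapped buffer soaks up a restricted proton supply. An effect credited to the tested variable depends on the background.

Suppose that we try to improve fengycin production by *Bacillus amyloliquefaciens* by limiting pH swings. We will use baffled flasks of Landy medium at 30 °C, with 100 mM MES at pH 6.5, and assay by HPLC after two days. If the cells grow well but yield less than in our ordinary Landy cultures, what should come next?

Steadying the conditions also introduces a large dose of a new substance, which may exert an influence of its own.

| Role | Neurons | Cultures |
|---|---|---|
| Intended change | Less chloride | Steadier pH |
| Abundant background | HEPES | MES |
| Low reading | Acidification | Fengycin |
| Tempting conclusion | Chloride is essential | Steady pH hurts |

The remedy transfers imperfectly. Diluting the buffer would bring back the pH swings, so change its identity instead.

In *B. subtilis*, 100 mM MES can suppress lipopeptides, with mycosubtilin around six times lower than in MOPS. The cause is unsettled, and fengycin in this species needs its own check. Run 100 mM MOPS alone beside MES and unbuffered flasks, all starting at 6.5. Follow pH, biomass and titre at 12-hour intervals for at least 72 hours, because a two-day assay can miss both surfactin's late rise and mycosubtilin's peak in *B. subtilis*. If MOPS restores production, keep it despite slightly greater drift.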